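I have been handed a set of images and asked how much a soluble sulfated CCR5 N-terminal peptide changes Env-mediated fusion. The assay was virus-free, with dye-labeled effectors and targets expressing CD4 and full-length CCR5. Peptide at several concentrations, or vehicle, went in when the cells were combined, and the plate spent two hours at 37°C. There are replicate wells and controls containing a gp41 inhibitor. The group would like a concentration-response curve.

I first consider whether going straight to 37°C could distort the answer. It can when peptide has to replace a missing CCR5 N-terminus. Engagement of that truncated receptor appears to be slow and to need bound peptide, so measuring rescue capacity calls for about two hours near 27°C with peptide present before warming.

These targets, however, express full-length CCR5. Each receptor has its own N-terminus, and fusion does not wait for a truncated receptor to assemble with peptide. Any effect is more likely to be competition for Env. Direct coculture suits the question, so I will use the images as they are.

For every well, I will calculate F as fused cells divided by the sum of fused cells and unfused targets touching an effector. After checking that the gp41 inhibitor wells show essentially no dye mixing, I will plot 100 × F(peptide) / F(vehicle) against concentration, showing the spread among replicates. I will fit a half-maximal concentration only if the tested range defines one.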